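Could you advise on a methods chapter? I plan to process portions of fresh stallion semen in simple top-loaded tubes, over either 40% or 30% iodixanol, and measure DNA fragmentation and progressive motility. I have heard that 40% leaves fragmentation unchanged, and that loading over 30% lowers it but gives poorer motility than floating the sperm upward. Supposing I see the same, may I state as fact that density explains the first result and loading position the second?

You can state the first. Good stallion sperm mostly have densities between those of 20% and 30% iodixanol, and dead or fragmented ones mostly between 30% and 40%. A 40% layer holds up both, whereas 30% largely separates them.

Loading position is only a possible explanation for the second. Top loading gives similar fragmentation and yield to flotation, with poorer motility and morphology, but it also uses a different diluent and omits the 20% layer. Either could be responsible.

I would add a flotation tube for each ejaculate. Combine one volume of gel-free semen, one of warm extender and two of 60% iodixanol to reach 30%. Pipette 2 ml over 2 ml of 40%, and cover with 2 ml of 20%. After 20 minutes at 1,000 × g at room temperature, discard the surface band and harvest the 20%/30% interface. Expect roughly two-thirds less fragmentation and just over half the sperm, or a fifth from badly fragmented semen.

Report any motility gap as a difference between the complete procedures, without assigning it a cause.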